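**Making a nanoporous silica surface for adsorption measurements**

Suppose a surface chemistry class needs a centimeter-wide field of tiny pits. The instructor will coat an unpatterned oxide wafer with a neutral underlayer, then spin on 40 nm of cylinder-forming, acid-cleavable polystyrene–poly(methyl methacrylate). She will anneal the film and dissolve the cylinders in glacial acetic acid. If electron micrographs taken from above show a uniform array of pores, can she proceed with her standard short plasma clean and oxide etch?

Yes, she can. Flat films of this acid-cleavable polymer, about 40 nm thick, open all the way down to a neutral underlayer when developed in acid. A neutral underlayer is one that favors neither of the two polymer blocks.

An open-looking surface does mislead in a related process. When the same material underfills 75 nm holes with carbon walls, an oxide floor and a styrene-rich brush, removing the cylinder leaves tens of nanometers of polymer below the pore. Those holes need cross-sectioning and an oxygen etch matched to the buried plug. The leading explanation is that walls and floor attract different blocks, although confinement or fill depth could be responsible instead.

The instructor's wafer has no template holes, so it has neither walls nor partly filled cavities. Her choice of polymer also matters, because acid alone leaves many blind pores in the ordinary, noncleavable version, even in flat films.

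Extra oxygen exposure would only consume her mask. She should use the standard short clean to remove the thin underlayer and then etch the oxide.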